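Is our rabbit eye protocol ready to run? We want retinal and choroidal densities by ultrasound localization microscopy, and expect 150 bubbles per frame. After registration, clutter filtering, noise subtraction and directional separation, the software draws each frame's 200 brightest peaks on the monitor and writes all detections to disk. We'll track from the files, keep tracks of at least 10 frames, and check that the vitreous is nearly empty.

I paused at "200 brightest", because choosing by strength can exclude an entire class of faint but real signals. In mouse lymph nodes, requiring a standard marker misses many members of a Thetis cell subset that makes little of it. A detection cap can similarly remove the retina from a map, probably because choroid, clutter and noise leave no room for dim bubbles.

For that to happen, the rejected peaks must be withheld from tracking. Your limit governs only the monitor, while the tracker reads files containing every detection. It cannot change either density. You also suppress clutter and noise before localizing, so run the protocol as written.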